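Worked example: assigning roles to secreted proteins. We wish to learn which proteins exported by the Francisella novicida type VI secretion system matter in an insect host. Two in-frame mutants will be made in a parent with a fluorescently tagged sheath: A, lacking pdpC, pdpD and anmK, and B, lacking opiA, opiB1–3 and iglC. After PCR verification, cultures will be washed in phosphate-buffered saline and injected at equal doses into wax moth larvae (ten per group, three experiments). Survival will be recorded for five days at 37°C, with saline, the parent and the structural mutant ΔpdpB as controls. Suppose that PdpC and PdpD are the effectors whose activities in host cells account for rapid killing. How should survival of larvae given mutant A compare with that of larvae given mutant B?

Let's start with what each mutant can still deliver. We might expect A to lose virulence while B, which retains pdpC and pdpD, kills like the parent. That requires a working secretion apparatus in both.

Could the combined deletions in A impair assembly? PdpC, PdpD and AnmK are not core structural parts, so a defect large enough to explain attenuation is unlikely, and we can check sheath dynamics with the fluorescent tag. In B, however, we have deleted iglC. IglC appears among the secreted proteins because it is the Hcp-like subunit of the inner tube, which is expelled on firing. Each tube needs roughly hundreds of copies, and B has none. It can make PdpC and PdpD but cannot deliver them.

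Now we compare rates. The parent escapes phagosomes within hours, and with a rough doubling time of two hours it could expand a thousandfold or more in a day. Neither mutant should escape efficiently, so both fall far behind, although a large inoculum could still cause late deaths within five days.

We should therefore expect similarly prolonged survival with A and B, near that with ΔpdpB and well above that with the parent. If the remaining effectors contribute a little, A may even kill somewhat more than B. B's attenuation would tell us nothing about OpiA or OpiB. To test those, we should delete opiA and opiB1–3 while leaving iglC intact, and confirm sheath assembly and IglC secretion. Under our supposition, that strain would kill about as rapidly as the parent.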